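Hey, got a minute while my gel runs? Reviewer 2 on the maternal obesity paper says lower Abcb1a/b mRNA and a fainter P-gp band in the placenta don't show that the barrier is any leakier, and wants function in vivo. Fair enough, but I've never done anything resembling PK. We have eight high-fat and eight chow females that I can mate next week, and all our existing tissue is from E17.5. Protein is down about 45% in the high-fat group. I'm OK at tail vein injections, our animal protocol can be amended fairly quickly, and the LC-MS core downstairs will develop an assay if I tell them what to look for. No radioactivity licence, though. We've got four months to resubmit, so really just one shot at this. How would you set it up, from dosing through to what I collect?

I'd give intravenous paclitaxel at E17.5 and compare fetal-to-maternal plasma ratios at one time point. Digoxin is easier to handle and more relevant to pregnancy, but would probably miss your 45% drop, as it seems to bypass mouse placental P-gp through gap junctions between the two syncytial layers. Even with bulky, lipophilic paclitaxel, expect less than a doubling.

- Ask the core now for a paclitaxel assay in plasma and tissue, with a deuterated internal standard, aiming for 0.2 ng/mL and 1 ng/g. Include cytotoxic handling in your amendment.
- Pilot on spare pregnant chow mice, three with vehicle and three with tariquidar (about 10 mg/kg intravenously, 30 minutes beforehand), to show that you can detect reduced efflux.
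- Mate your study females once approval and the assay are secure. Allow several rounds, as obese females conceive less reliably.
- Dilute clinical paclitaxel to 1 mg/mL in saline and inject 5 mg/kg slowly.
- At 60 minutes, take terminal maternal plasma and brain, then every fetus and placenta. Collect fetal trunk blood in heparinised capillaries, pooling plasma by litter. Rinse, blot, weigh and freeze the tissues, keeping tails for sexing and half of each placenta for P-gp blots.

Treat each dam as one replicate. Normalising to plasma matters because dosing by weight can raise exposure in obese mice. Measure maternal and fetal plasma binding by equilibrium dialysis in both groups and compare unbound ratios, since paclitaxel is highly bound and lipids can alter that. The remaining P-gp may be enough to maintain the barrier, in which case your tariquidar control makes a negative result reportable.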